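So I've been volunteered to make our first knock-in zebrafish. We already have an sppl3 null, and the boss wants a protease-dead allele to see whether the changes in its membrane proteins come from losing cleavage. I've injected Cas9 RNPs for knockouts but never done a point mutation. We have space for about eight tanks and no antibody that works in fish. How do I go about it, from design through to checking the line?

Use your usual RNPs with a single-stranded oligo donor to change the catalytic aspartate in the GxGD motif to alanine. Expect founder screening to be most of the work.

1. Locate the residue by alignment with human SPPL3, and sequence the exon in your breeding stock. Test two or three guides cutting within about 10 bases of it, and keep the most efficient.
2. Order a donor of roughly 100 to 120 bases with phosphorothioate-protected ends. Include silent changes that destroy the PAM and add a restriction site, staying clear of splice junctions.
3. Inject about 1 nL into the cell at the early one-cell stage, trying 25 to 100 pg of donor. Check about 24 embryos by allele-specific PCR and confirm by amplicon sequencing. A few percent precise reads is workable. If you get none, change the guide or donor strand, or try adenine base editing to make aspartate to glycine.
4. Raise 60 to 80 fish in three or four tanks. At about three months, outcross them and screen 50 to 100 embryos per clutch in small pools. Screening sperm first saves crosses.
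5. Raise F1s from two independent founders if possible, retiring negative F0s to free tanks. Fin-clip and sequence with primers outside the donor, because correct substitutions often come with nearby indels. Outcross once more.
6. Without an antibody, sequence heterozygote cDNA to confirm normal splicing and equal expression of both alleles. Compare tagged wild-type and mutant proteins in injected embryos or cultured cells for stability and localization. That is indirect, so use targeted mass spectrometry or an endogenous tag if you need proof.
7. Cross knock-in carriers to null carriers, and compare knock-in/null, null/null and wild-type/null fish from this and a parallel null incross, matching maternal genotypes as closely as possible.

A milder phenotype than the null suggests a noncatalytic role. If the knock-in resembles the null and its protein is stable, the changes require that aspartate. Lost cleavage is likeliest, but the aspartates might also bind and protect uncleaved partners, though this is uncertain for Sppl3. For proteins that fall in the null, compare mRNA rescue of null embryos and binding using tagged wild type, the aspartate mutant and a PAL-motif mutant (both aspartates intact) verified not to cleave a known substrate. PAL rescue means cleavage isn't required. Allow nine to twelve months for the line.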